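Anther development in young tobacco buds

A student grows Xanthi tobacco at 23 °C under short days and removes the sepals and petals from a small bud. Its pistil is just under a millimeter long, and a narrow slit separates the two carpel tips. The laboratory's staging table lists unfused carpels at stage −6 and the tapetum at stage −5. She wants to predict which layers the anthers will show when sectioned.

The narrow slit is the telling detail, because nearly meeting tips are late in a slow closure. She should expect an inner tapetum but no outer one. Under short days, the inner layer precedes fusion by about two days, so "unfused" spans more than one anther stage despite the table.

This timing is approximate and needs checking locally. Section both organs of each bud, score fusion and the two tapetal layers separately, and plot them against pistil length measured in the sections. Reject any carpel feature seen both before and after the tapetum appears.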